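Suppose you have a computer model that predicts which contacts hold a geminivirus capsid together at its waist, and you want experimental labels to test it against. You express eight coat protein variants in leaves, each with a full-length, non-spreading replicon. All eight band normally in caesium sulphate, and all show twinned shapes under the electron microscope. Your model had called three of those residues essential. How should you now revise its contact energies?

Leave the energies alone for the moment, because you don't yet have your labels. Given full-length DNA, a coat protein that cannot make the waist may still close two ordinary isometric shells next to each other. We call that a double. We think shared DNA ties them together, although that is an inference. It carries about as much protein per nucleotide as a geminate does, so your gradient looks perfectly healthy.

Go back to the pictures and look where the lobes meet. Do you see a straight line running right across? That is a geminate. Two round outlines without that line make a double. Learn the difference on wild type expressed and handled the same way, hide the sample names, and tally geminates, doubles and singles, listing uncertain cases apart. Then divide geminates by the sum of the three classes.

That fraction is what you test the model against. Few interface mutants have been examined this way, so let your own images decide. But if those three variants make only doubles and singles, you were about to correct a model that was right.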